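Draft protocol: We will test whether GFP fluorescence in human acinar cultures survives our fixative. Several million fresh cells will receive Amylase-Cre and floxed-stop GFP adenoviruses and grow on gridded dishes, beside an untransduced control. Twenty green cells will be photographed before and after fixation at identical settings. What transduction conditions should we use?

Comments: Fixative-induced autofluorescence is the natural concern, but the untransduced control lets you subtract it.

Delivery takes hours, and living material can shed its initial properties over such a span, leaving them under-represented. At 37°C, acinar cells turn down the amylase promoter, so fewer become labelled than after a night at 4°C followed by rewarming. That matters when yield or the labelled fraction bears on the answer.

The loss will probably occur here too. However, you need only twenty cells out of millions, each compared with itself, and cells that never turn green don't enter that comparison. Ordinary warm transduction will do.

1. Add each virus at a multiplicity of 100 and incubate overnight at 37°C.
2. Wash, and culture in 5% serum for five days.
3. Photograph twenty green cells, fix, and measure the same cells again.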